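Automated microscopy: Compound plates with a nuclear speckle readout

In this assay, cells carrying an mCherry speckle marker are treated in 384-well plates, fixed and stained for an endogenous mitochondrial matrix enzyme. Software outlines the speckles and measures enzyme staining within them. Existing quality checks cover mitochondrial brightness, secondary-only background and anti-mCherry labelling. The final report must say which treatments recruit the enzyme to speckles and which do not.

1. Build a GFP fusion of the enzyme that retains the antibody's epitopes but lacks the mitochondrial import signal, which would divert it from the nucleus.
2. From the first plate onward, reserve wells for this fusion, with and without the marker. The existing checks can all pass while the enzyme's epitopes are concealed within speckles.
3. Process these wells with the screening antibody and protocol, using a far-red secondary throughout to keep three distinct channels.
4. Find puncta by GFP, since antibody-based segmentation would skip unstained ones. For GFP and far-red separately, divide punctum intensity by local nucleoplasmic intensity after background subtraction.
5. Confirm that diffuse fusion stains, which establishes recognition. Include dim cells, and expose endogenous wells separately because their signal may be much weaker.
6. Accept "no detectable enrichment" calls only if staining follows GFP in marked speckles. GFP enrichment alone reveals a blind assay, and no GFP entry leaves it unvalidated.

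Evidence for this failure comes from one antibody in one cell line, so let these wells decide for yours.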